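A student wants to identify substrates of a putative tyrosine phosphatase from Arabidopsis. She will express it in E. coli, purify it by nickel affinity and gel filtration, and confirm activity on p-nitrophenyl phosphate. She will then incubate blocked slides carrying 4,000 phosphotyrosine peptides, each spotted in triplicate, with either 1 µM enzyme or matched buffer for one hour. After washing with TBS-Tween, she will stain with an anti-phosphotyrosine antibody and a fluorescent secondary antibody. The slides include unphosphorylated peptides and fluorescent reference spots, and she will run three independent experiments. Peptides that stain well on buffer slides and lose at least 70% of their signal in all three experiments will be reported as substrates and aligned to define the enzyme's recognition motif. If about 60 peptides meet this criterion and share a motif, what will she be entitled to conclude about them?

The slide reports how much antibody can bind to each spot, so we need to ask what could have happened to the peptides in a spot that goes dark. Some may have lost their phosphate. Others may still carry it but be covered by bound enzyme. Still others may have been cut by a trace protease, letting the phosphotyrosine wash away. All three look alike to the scanner.

Her controls dispose of several other explanations. Triplicate spots and independent experiments make printing faults unlikely, the reference spots cover scanning differences, and the unphosphorylated peptides test the antibody's specificity. Buffer slides account for spontaneous loss. None of these, however, reveals what the added protein did.

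Masking deserves particular attention. At 1 µM, the enzyme is probably in large excess over the peptide, so it could occupy sites without turning any over. TBS-Tween is a mild wash, and a protein leaving a dense spot can readily rebind. An efficient phosphatase would normally remove the phosphate and depart, but this one is only putative, and hydrolysis of a small, reactive compound like p-nitrophenyl phosphate does not show that it handles peptides well. Two purification steps make contaminating E. coli enzymes less likely, although a trace can still matter over an hour.

Students often feel that the shared motif settles the matter. Yet binding is sequence selective, and so is proteolysis. Either could produce a reproducible set of 60 related peptides. Dephosphorylation may well be the likeliest explanation, but the motif cannot distinguish it from the others.

She is therefore entitled to conclude that her preparation reduces antibody staining in a sequence-dependent way, and that these peptides are candidate substrates. Before calling the pattern a substrate motif, she should incubate several hits and a few unaffected peptides in solution with a small amount of enzyme, and look by mass spectrometry for intact peptide that is 80 daltons lighter. An identically purified catalytic mutant should fail to produce that change. With those results she could confidently report a preference among peptide substrates, while the proteins it acts on in Arabidopsis would remain an open question.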